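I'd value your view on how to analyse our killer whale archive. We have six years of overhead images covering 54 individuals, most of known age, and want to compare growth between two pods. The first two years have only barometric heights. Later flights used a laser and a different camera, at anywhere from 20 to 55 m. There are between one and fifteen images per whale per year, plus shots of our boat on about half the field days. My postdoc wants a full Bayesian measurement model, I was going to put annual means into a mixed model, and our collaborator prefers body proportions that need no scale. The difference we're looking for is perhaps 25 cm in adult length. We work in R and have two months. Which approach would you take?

I'd go with your postdoc's Bayesian model, kept small. Your 25 cm is only about 4% of adult length, comparable to possible bias between the two setups. Annual means obscure that bias and the unequal precision, while proportions can miss a whale that is simply larger all over.

Start with the Xcertainty R package, which was built for this kind of calibration. Use the boat shots to estimate bias and noise for each setup, checking for trends with altitude and allowing for the boat's landmarks being above water. Keep the prior on laser error wide, since over water it can be several times the specification, which may make your sharp 20 m images less precise for length than those from 50 m. Then fit sex-specific growth curves with individual variation and a pod effect on asymptotic length. Include a shared daily or flight error, since fifteen images with the same wrong height don't average it away. That may mean adapting the model in NIMBLE.

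Spend the first two weeks grading images, checking pod balance across years and simulating a 25 cm difference. The number of adults of each sex may limit you more than measurement error does. Allow four weeks for fitting and two for checks, including a laser-only rerun.

If it isn't converging by week five, put calibrated annual lengths and their standard errors into a nonlinear mixed model in brms. That should give a similar answer if both pods were sampled evenly across setups. Keep proportions for comparing body condition.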